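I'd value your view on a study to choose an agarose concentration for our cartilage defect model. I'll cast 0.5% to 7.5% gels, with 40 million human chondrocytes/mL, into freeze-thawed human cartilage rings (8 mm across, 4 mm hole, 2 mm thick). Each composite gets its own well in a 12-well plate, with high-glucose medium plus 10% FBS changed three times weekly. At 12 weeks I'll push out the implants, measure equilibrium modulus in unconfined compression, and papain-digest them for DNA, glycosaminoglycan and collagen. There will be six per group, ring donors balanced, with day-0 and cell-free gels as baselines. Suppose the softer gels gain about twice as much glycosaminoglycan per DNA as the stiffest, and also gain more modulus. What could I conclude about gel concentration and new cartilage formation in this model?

Your glycosaminoglycan has two possible sources, the cells and the ring. The ring holds roughly a few milligrams and will leach some, which could enter softer gels more easily. However, fragments mobile enough to diffuse in can also wash out over twelve weeks, and they would add little stiffness. Your cell-free gels, cultured in rings alongside the others, will measure that contribution.

Newly made glycosaminoglycan either stays in the gel or escapes into the medium you discard, so you are measuring accumulation. For retention alone to explain your result, the stiff gels would have to lose much more than the soft ones. Their finer pores should do the opposite, so this loss probably understates the soft gels' advantage. The same goes for fragments of a fragile core left on the ring at push-out, which also take their DNA with them.

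At digestion, papain leaves agarose intact, so dense gels could hold back some analyte. The released glycosaminoglycan chains are much smaller than genomic DNA, though, so trapping would tend to raise the stiff gels' ratio. Cell loss from soft gels could shrink your denominator, but your day-0 DNA will show that, and it wouldn't explain their greater modulus gain.

You could reasonably conclude that lower agarose concentrations support more cartilage-like matrix accumulation per cell and greater mechanical improvement in this model over twelve weeks. I'd choose among the softer gels that handle reliably, checking final modulus and collagen as well. The result wouldn't identify stiffness itself as the cause, since pore size and transport change with it.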